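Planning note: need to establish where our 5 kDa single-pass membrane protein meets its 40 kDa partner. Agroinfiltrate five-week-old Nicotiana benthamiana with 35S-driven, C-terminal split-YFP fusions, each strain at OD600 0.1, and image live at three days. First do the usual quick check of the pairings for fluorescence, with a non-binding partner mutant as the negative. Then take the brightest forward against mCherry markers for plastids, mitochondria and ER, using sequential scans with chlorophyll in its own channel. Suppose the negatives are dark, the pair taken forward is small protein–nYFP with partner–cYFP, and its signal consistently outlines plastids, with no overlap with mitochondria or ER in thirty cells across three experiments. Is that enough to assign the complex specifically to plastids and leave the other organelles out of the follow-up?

Chlorophyll could mimic a plastid signal, but sequential scans, its separate channel and the dark negatives make that unlikely. The 35S promoter can drive spontaneous YFP assembly, but the non-binding mutant argues against that, provided it accumulates. Agrobacterium can alter plastid shape, though a low inoculum is unlikely to create consistent rings. Cytoplasm squeezed around chloroplasts can outline them, but I would then expect fluorescent strands and cell margins too. So I accept that this pair probably assembles at the plastid envelope.

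Does it report everywhere the native complex forms? The YFP fragments also become part of what the targeting machinery sees. A typical nYFP is 17 to 20 kDa, over three times the size of the small protein. With only about 45 residues, that protein is largely one membrane helix and its flanks, which probably carry its targeting information. A large C-terminal extension could change its insertion or its distribution among plastids, mitochondria and ER, particularly if it is normally tail-anchored. The smaller cYFP need not have the same effect. Fluorescence also requires both halves on the same side of a membrane, so a complex with another topology elsewhere could stay dark.

Choosing the brightest pair could therefore select the construct that accumulates or complements best in one compartment. The other pairing was checked only for fluorescence, and the mutant tests binding without testing targeting. Thirty cells establish reproducibility, but all carry the same fusions. I have no evidence that mistargeting occurred, yet I am confident these data cannot exclude a second site.

I would record a plastid-associated interaction for this pair and keep mitochondria and ER in the follow-up. Before dropping them, I would image the reciprocal pair, even if dimmer, and an N-terminal fluorescent fusion of the small protein against the same markers, narrowing to plastids if both agree.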